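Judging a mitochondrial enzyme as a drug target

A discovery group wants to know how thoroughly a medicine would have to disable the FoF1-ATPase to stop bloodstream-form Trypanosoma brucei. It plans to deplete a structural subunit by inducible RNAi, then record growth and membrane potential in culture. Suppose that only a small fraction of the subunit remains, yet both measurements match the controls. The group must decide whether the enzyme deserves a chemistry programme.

The decision depends on establishing what the surviving cells have lost. They can tolerate the removal of over 90% of the subunits Tb1 or OSCP with normal growth and TMRE staining, whereas near-complete removal collapses the potential and kills them. Healthy cultures therefore do not show that the enzyme is dispensable.

To expose the partial defect, titrate carboxyatractyloside, an inhibitor of the mitochondrial ADP/ATP carrier, against induced and uninduced cultures. Read viability with resazurin, and calculate the uninduced IC50 divided by the induced IC50. Expect a ratio of ten or more. Oligomycin, the customary probe, gives only about two, which is easily dismissed.

These cells also lose about half their carrier protein, so blot for the carrier and examine the ATPase directly. Blue native immunoblots should show fewer FoF1 monomers and dimers and more free F1.

If the blots confirm that pattern, the cells are growing on a much reduced stock of enzyme. The group should keep the target under consideration, but plan on needing very thorough inhibition.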